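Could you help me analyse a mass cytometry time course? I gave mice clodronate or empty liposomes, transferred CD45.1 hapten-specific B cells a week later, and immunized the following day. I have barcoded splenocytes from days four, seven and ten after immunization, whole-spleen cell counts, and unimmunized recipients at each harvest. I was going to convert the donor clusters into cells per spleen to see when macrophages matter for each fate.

Start with the whole B cell population. Multiply each spleen's cell count by its B cell fraction, including the CD138-positive clusters with weak CD19, and report that curve separately. Clodronate can deplete this pool profoundly despite your wait, pulling every donor cluster down with it. Later regrowth could even resemble delayed priming. Reports are sparse and inconsistent, so let your curve tell you whether this happened.

If it did, calculate 100 × donor cluster events ÷ all B cell events within each barcode. Substitute host B cells if the donors expand to a sizeable share.

Your donors arrived after the drug and may have escaped the loss, so compare the unimmunized groups at each harvest. Keep the percentages if their donor frequencies agree. If their donor numbers agree instead, use counts, since percentages would flatter the treated mice. If neither agrees, divide responding counts by the corresponding mean unimmunized donor count.

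Compare logged values by treatment and day, with experiment as a block. Look for clusters that fall both after this adjustment and as a fraction of donor cells, because those suggest a selective requirement.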